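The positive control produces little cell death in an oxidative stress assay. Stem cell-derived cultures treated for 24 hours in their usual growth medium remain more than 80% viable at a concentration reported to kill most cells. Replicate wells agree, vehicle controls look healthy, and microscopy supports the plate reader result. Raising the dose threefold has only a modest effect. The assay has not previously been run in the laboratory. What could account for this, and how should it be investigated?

The growth medium is most likely protecting the cells. Stem cell media are often rich in antioxidants: standard B-27 contains vitamin E, catalase, superoxide dismutase and glutathione, pyruvate destroys peroxide, and 2-mercaptoethanol bypasses cystine uptake inhibitors such as erastin. This thiol can also blunt the GPX4 inhibitor RSL3, though not in every culture, so if that is your agent, test with and without it. High cell density is the next candidate, followed by degraded compound. The cells may also simply be more resistant than the published ones, so compare the report's medium, density and differentiation stage with your own.

One plate should separate these. Using fresh compound, run eight threefold dilutions from about 30 times the reported dose, solubility permitting, in both usual and antioxidant-free medium, at usual and half density. Leave 2-mercaptoethanol out of the antioxidant-free medium, since changing the B-27 alone does not remove it. Rinse before switching, and include vehicle controls for each condition, because antioxidant withdrawal can itself kill. Alongside, test old and fresh stocks on a known sensitive line in its own medium.

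If changing medium or density restores killing, adopt that condition. If only fresh compound works, replace the stock. If only the sensitive line dies, the cultures are probably resistant, so extend to 48 or 72 hours or try another stressor, such as 10 to 100 µM menadione.

For routine use, choose the lowest dose that consistently kills 80 to 90%. If the agent is hydrogen peroxide, dilute it in water just before dosing, since it can disappear within minutes in complete medium.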